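A biochemist naturally assumes that a protein is unselective if excess random DNA abolishes its binding to a labelled sequence. Yet highly selective proteins can behave this way, possibly in part because abundant weak competitors soak up the limited protein.

An enzymologist likewise expects more oxygenase to speed a reaction in cell extract. It can slow it instead, probably because surplus enzyme ties up scarce partner proteins in incomplete complexes. Both additions seem to drain something that the signal requires.

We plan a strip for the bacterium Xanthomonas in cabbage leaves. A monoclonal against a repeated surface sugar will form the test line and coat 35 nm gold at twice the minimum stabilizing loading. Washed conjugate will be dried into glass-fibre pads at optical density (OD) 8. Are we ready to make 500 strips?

Here too, a generously supplied component shares a finite resource and may deprive its other user. The sugar epitopes are the scarce protein, and the conjugate is the surplus. It could cover them before capture, making infected leaves look healthy.

For Xanthomonas this is only a suspicion, but test it before production. With one monoclonal in both roles, heavier coating or more conjugate can weaken the line despite washing and repeated epitopes. Findings are mixed, with some viral strips best near OD 0.5 and Salmonella strips improving up to OD 4–6. Prepare loadings of 0.5–2 times the minimum, and run each at OD 0.5–8 in a fixed volume against weakly positive and blank leaf extracts. Manufacture the strongest stable combination that leaves blanks clear.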